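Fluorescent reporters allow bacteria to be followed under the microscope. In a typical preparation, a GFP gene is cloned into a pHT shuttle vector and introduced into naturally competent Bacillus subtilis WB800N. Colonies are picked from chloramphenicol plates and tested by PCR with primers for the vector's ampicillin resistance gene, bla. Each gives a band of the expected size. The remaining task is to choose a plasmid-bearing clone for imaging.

A PCR band can come from any DNA in the cell. WB800 and WB800N have a pBR322-derived plasmid in their chromosome, carrying bla, the ColE1 origin, part of tetA, and cat (interrupted by neo in WB800N). Untransformed cells should therefore test positive, and a vector can recombine there, conferring resistance without remaining free. Preferably, use a host without these remnants, such as KO7. Otherwise, miniprep lysozyme-treated candidates and untransformed cells, then run uncut and digested samples beside the original vector. Accept clones showing free plasmid and every expected fragment, both absent from the host.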